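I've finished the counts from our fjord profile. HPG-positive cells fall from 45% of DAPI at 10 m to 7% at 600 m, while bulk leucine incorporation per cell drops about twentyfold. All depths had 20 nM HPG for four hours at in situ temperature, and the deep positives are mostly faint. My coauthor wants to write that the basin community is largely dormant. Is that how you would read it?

No, I'd read it as a much less active community, with dormancy unproven. Your positive fraction falls about sixfold while incorporation per cell falls twentyfold, so each deep positive is roughly a third as active, if positives account for the uptake. Since they are mostly faint, many more cells probably sit just below detection, and 7% is best treated as a minimum.

I'd write: "The fraction of cells with detectable protein synthesis fell from 45% to 7%, consistent with markedly lower per-cell activity in the basin."

Standard azide and background from agarose or the membrane can all hide faint cells. If you haven't already, click spare unembedded wedges with picolyl azide and transfer the cells to gelatine-coated slides for recounting.

To test dormancy, incubate deep water for 4, 12 and 24 hours with 20 and 200 nM HPG, including killed controls and leucine measurements to check for bottle stimulation. A rising fraction at steady leucine rates indicates slow cells, while a low plateau would support your coauthor.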